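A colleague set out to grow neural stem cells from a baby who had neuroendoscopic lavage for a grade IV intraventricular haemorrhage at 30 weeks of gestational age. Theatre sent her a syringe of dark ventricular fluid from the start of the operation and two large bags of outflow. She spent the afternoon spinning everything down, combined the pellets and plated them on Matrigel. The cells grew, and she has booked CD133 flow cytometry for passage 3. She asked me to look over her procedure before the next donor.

Combining every pellet is the natural way to save scarce cells, but here it probably lowers purity. Cerebrospinal fluid drawn before irrigation gives cultures that are roughly two-thirds CD133-positive at passage 3, whereas lavage gives about a quarter. She cannot count on stem cell medium to close that gap.

Next time, she should ask the surgeon to draw gently into a 50 mL syringe before any Ringer's solution enters, and she should culture that syringe alone. She can spin it at 370 × g for 10 minutes and plate the pellet, red cells included, on Matrigel. The medium is DMEM/F12 with N2, B27, nonessential amino acids, antibiotics, 2 µg/mL heparin, 20 ng/mL each of EGF and FGF2, and 10 ng/mL LIF, changed after 24–48 hours. Any backup lavage belongs in its own flask, and her present culture should be labelled as pooled.

The evidence is limited and donors vary widely, so I would also have her stain separate cultures of both fluids from the same babies at passage 3.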